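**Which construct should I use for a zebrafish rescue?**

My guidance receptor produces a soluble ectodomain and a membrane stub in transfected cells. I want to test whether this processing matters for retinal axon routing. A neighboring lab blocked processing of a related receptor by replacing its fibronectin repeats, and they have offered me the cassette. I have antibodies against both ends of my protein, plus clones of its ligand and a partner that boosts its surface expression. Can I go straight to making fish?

Map your own receptor's cut first. A borrowed cassette can miss the site while breaking an interaction. In Drosophila, Frazzled FNIII repeats make Robo1 uncleavable, but Robo3 carrying them is still processed and no longer detectably binds RPTP69d, which normally boosts its surface level. That is limited cell culture evidence and cannot predict your protein, so check as follows.

1. Blot cells and medium with both antibodies. Identify the stub's new terminus by mass spectrometry, and test the suspected protease by inhibition and knockdown.
2. Make a few small deletions or same-length replacements there, keeping the native repeats if possible.
3. Match expression to wild type. Require less soluble ectodomain and a clearly lower stub / (stub + intact receptor), using the cytoplasmic antibody.
4. Confirm ligand and partner binding by co-immunoprecipitation.
5. Confirm that adding the partner still raises surface-biotinylated receptor / input normally.

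Make fish from constructs that pass, and recheck processing in neural tissue. Without steps 4 and 5, failed rescue could just mean too little receptor on the growth cone.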